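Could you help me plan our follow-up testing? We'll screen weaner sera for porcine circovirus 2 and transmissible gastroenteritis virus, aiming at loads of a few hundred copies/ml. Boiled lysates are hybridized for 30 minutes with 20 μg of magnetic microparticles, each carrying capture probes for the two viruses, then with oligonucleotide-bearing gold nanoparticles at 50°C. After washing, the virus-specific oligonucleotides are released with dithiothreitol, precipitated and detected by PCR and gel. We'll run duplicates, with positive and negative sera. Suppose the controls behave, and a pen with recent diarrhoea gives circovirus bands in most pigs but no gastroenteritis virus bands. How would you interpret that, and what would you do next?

The negative result needs the most thought. Could sharing each bead between two probes hide a low viral load? As a rough estimate, 20 μg of beads carries a trillion or so probes, against tens to hundreds of target copies per sample. Halving each probe's share leaves an enormous excess, and so few captured genomes cannot crowd one another. I would keep the shared beads, with your positive sera near the intended detection limit.

What the bands mean then depends on the biology. Circovirus 2 circulates in blood and commonly infects weaners without causing disease, and an endpoint band says little about load. Transmissible gastroenteritis virus replicates mainly in the small intestine, so serum can be negative in an infected pig, particularly once the diarrhoea has passed.

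With concordant duplicates, I would report circovirus 2 viraemia in most of the pen and no gastroenteritis virus detected in serum, with the cause of the diarrhoea still open. Next, quantify circovirus by qPCR and review vaccination and growth records. High loads or wasting would justify histology and immunohistochemistry on lymph nodes and ileum. Test faeces from the most recently affected pigs by RT-PCR for gastroenteritis virus, porcine epidemic diarrhoea virus and rotavirus, and culture for enterotoxigenic E. coli and Salmonella.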